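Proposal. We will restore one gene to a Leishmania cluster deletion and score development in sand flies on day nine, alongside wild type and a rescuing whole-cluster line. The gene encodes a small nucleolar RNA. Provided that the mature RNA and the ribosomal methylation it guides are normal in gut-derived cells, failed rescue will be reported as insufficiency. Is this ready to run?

Review. Validating an add-back through RNA made me pause, because an upstream signal can conceal a downstream failure. B cells, for instance, can signal promptly after a cytokine arrives and never mount the later response. In Leishmania, a protein-coding add-back can look normal in culture and be transcribed in flies without yielding detectable protein there, which leaves sufficiency untested.

That error needs an unmeasured step between the check and the working product. This gene is never translated. Its RNA is the product, and you measure its activity where development is scored. Run the plan as written, and if only the whole cluster rescues, report that this gene alone is insufficient in that background.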